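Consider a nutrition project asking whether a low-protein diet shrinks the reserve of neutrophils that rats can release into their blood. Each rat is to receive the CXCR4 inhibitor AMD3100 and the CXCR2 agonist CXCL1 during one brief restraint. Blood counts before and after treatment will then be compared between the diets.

In marrow-reconstituted mice, including wild-type controls, these drugs are rapidly lethal when given together, although not every laboratory finds this. Mice appear unharmed by AMD3100 at 5 mg/kg intraperitoneally followed 20 minutes later by CXCL1 at 40 µg/kg intravenously. Rats might respond differently to either schedule, but saving one restraint does not justify risking them.

Begin with the spaced injections in a few rats from each diet, treating the mouse doses as provisional. Observe them continuously under approved humane endpoints, and enroll the others only if these stay well and their neutrophils rise.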